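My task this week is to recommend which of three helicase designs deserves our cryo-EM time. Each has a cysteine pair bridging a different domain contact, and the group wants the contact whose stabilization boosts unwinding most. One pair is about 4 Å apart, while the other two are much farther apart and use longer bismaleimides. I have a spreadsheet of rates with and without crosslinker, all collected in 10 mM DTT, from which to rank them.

The ranking depends on the denominators, and I expect the 4 Å design to have an inflated one. That pair can lock itself through a disulfide that routine DTT may fail to open. With a prelocked fraction f, additive activities and equally effective locks, the measured boost is at most 1/f. Our best contact could score only twofold if half its control is locked. The distant pairs may be fine in ordinary buffer.

Before recommending anything, I will assay the close pair, with and without crosslinker, beside wild type at 0, 10, 25, 50, 100 and 150 mM fresh DTT. Because the chemical bridge is stable to DTT, a selective drop without crosslinker indicates unlocking. Drops everywhere suggest nonspecific inhibition.

Once the untreated-to-crosslinked ratio stops falling, I will take the lowest concentration on that plateau, hold it throughout new measurements of all three designs, and rank by crosslinked rate divided by reduced rate. The drop might begin only past 50 mM. With just one helicase behind that expectation, I will also verify reduction by mass spectrometry after an acid quench and denaturing alkylation.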